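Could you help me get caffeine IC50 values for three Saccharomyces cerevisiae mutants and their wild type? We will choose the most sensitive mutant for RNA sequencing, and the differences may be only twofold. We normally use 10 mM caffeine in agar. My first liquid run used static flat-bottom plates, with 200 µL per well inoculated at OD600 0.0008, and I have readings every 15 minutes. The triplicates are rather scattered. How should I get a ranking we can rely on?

Repeat the plates with more cells before ranking anything. Yeast seeded that sparsely settle into isolated microcolonies, so OD partly reflects their position in the light path. Your IC50s would inherit that error.

1. Test several densities around OD600 0.01, measured in a spectrophotometer, in quadruplicate. Keep the lowest giving matching curves and a smooth lawn, since 0.01 is only a starting recommendation.
2. Prepare ten twofold caffeine dilutions, with final concentrations descending from 20 mM, plus untreated controls. Combine 100 µL of double-strength caffeine with 100 µL of double-strength log-phase cells, pipetting gently three to six times.
3. Run without shaking. After a day, confirm that wells with growth, including treated ones, contain lawns.
4. Take every OD when untreated wild type leaves exponential growth, usually at 16–20 hours, and divide by that strain's untreated value.
5. Fit y = bottom + (top − bottom)/(1 + 10^((log IC50 − x)H)), with x as log10 concentration and H as slope.

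Rank by these IC50s. Fitting growth rates could conceal differences, because strongly inhibited wells provide no usable rate.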